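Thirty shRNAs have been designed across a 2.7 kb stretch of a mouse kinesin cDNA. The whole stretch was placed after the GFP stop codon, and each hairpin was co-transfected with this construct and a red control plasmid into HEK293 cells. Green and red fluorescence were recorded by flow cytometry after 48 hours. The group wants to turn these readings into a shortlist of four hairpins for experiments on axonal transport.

Rebuild the target as separate, overlapping reporters of about 400–650 bp, each in sense orientation directly after GFP's stop codon, and score every hairpin on its own fragment.

The reason follows from what generates the signal. Define each colour's index as percentage positive times geometric mean fluorescence. Relative to empty vector, red reflects delivery and shared nonspecific effects, so R/R₀ = t. Green also reflects the fraction f of output surviving silencing, so G/G₀ = t × f. Therefore:

Knockdown (%) = 100 × (1 − f) = 100 × [1 − (G/G₀)/(R/R₀)]

Division removes t, but everything within f remains. Besides hairpin potency, f depends on the construct: long inserts and distant sites tend to leave more fluorescence, possibly through altered folding or continued translation after cleavage. Since the thirty sites occupy different positions, a common reporter cannot cancel this effect. The trend is too scattered to correct numerically, so the inserts must be shortened, with G₀ and R₀ measured for each.

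Evidence for the exact size is limited. Compare hairpins shared between fragments, and validate the shortlist on endogenous kinesin mRNA.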